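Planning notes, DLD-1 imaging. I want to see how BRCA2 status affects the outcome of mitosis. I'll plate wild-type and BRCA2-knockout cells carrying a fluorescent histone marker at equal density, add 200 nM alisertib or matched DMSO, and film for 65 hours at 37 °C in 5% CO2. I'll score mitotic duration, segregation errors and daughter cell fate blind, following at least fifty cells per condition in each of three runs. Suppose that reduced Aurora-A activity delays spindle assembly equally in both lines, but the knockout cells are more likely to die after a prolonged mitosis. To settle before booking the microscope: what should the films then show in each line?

If spindle assembly is delayed equally, I expect the spindle checkpoint to hold both lines in mitosis for a similar extra time. The difference should emerge in what happens afterwards, which filming individual cells can separate from the delay itself.

My first question is whether 200 nM alisertib also inhibits Aurora-B or Aurora-C. Aurora-C is mainly a germ-cell kinase and is unlikely to matter. Partial Aurora-B inhibition is possible, as selectivity narrows at a few hundred nanomolar. To overturn the prediction, though, it would have to weaken the checkpoint and block cytokinesis in much of the population, which I'd expect mainly nearer micromolar doses. Aurora-A effects should dominate here, and widespread exit without chromosome segregation would be visible on the films.

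I also wonder whether the knockout's poorer baseline health could mislead me. These cells should grow more slowly and show more bridges, micronuclei and spontaneous death. To hide the drug response, that background would have to leave few cells dividing or surviving, which is unlikely in an established line. Each line's DMSO control measures it, and 65 hours should allow a first mitosis plus a day or more of follow-up for most cycling cells.

So I expect mostly brief, successful divisions in DMSO, roughly 30 to 60 minutes long, with more errors in the knockout. With alisertib, both lines should show similarly prolonged first mitoses, delayed chromosome alignment and some additional missegregation. Wild-type daughters should more often survive and divide again, while knockout daughters should more often condense and fragment their chromatin and die, even after mitoses of comparable length. Any deaths within mitosis should be scored separately, so that they don't distort the durations. I'd book the microscope as planned, expecting a similar delay but a worse fate in the knockout.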